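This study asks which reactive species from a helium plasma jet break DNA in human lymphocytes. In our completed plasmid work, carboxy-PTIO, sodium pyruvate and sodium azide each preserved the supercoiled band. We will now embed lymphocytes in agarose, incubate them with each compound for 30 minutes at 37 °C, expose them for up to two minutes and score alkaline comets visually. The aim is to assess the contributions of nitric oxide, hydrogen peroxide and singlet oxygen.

The analysis begins with cells that receive no plasma. Comparing exposed slides alone would confuse failed protection with damage from the scavenger, which plasmid cannot reveal because it lacks metabolism, membranes and nucleases. Carboxy-PTIO alone can raise lymphocyte comet scores to roughly 60%, with plasma adding nothing. Evidence for this is narrow, and the compound appears harmless or protective in some other cells and assays, so the operator must check it in ours.

1. We will screen every scavenger and solvent on unexposed lymphocytes, matching concentration, embedding, incubation time and temperature. Buffer and a hydrogen peroxide positive control will run alongside.
2. Where damage exceeds buffer by more than replicate variation, we will reduce concentration or incubation time and reconfirm plasmid protection. A compound with no harmless, effective condition will be replaced.
3. Accepted scavengers and matched vehicles will be run at 0, 15, 30, 60 and 120 seconds in at least three independent experiments. Exposures will be shortened if scores approach the ceiling.
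4. Raw scores will be plotted first. A high, flat curve will be read as reagent damage, and a normal start with a shallower rise as protection. Only a curve that follows the vehicle from zero will prompt investigation of uptake, depletion or an uninvolved target.
5. Where baselines are low and similar, protection will be calculated as 1 − (S − S₀)/(V − V₀). S and V are exposed scores with scavenger and vehicle, and S₀ and V₀ are their unexposed scores. Toxic conditions are excluded because a high, flat curve would yield complete protection. Each time will be reported separately, since protection by pyruvate and azide fades with longer exposure.
6. Each attribution will require support from a chemically unrelated scavenger or a direct measurement.

If a scavenger-only control is high or missing, we will report that species' cellular role as undetermined, name reagent damage as an observed or possible confounder, and confine the plasmid conclusion to naked DNA.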